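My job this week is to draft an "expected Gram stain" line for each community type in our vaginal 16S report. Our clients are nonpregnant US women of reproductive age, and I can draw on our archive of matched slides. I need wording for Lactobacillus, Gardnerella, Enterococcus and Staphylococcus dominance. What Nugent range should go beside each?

Lactobacillus gets "typically low" and Gardnerella "typically raised". Arithmetic tempts me to write "intermediate" for the other two, but they often score 0–3, so that would mislead clients. Nor would a low smear score make their profiles Lactobacillus-dominated. I need separate Enterococcus and Staphylococcus tallies from our archive, with one blindly scored slide per woman. Those frequencies are my first attempt at an expectation, to be tested on new blind readings before release. Wherever the tally is thin, I will print "Score not predicted; smear reading required."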